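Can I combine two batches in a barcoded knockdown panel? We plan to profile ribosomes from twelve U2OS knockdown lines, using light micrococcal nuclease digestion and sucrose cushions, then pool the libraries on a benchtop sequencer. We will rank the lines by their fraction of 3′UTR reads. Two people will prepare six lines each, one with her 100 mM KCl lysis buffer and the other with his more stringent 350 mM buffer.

Agree on one buffer first, or your ranking could reflect who prepared each line. Salt is part of the digestion, and pooling afterward cannot undo its effect. With light micrococcal nuclease treatment, U2OS lysates yield more 3′UTR reads at 350 mM than at 100 mM, around a fifth of mRNA reads, despite the apparent stringency. Stronger digestion brings the fraction down. This varies from lab to lab, so test one line in duplicate, digesting lightly in both buffers and heavily at 350 mM. Then prepare all twelve with identical salt, detergent and digestion, using 100 mM by default.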